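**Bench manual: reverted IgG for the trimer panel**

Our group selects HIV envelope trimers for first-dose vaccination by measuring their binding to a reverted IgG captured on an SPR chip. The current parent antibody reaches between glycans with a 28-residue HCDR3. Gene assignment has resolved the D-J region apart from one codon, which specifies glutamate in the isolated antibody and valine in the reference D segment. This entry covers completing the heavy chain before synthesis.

Most people would first compare alignments and pick glutamate or valine. That addresses one donor's past, while the screen needs the residue that future recipients commonly make, which may be neither.

1. Obtain deep heavy-chain repertoires from several unexposed people, because matches can fall below one per million.
2. Restore clearly templated D and J residues, since naive cells lack somatic mutations.
3. Make an end-anchored pattern from the D motif through HCDR3's end, keeping the spacing so that positions correspond. Allow germline or mature residues at mutated D sites, and **leave the disputed site open to all twenty amino acids**.
4. Search 28-residue loops, widening if necessary. Ignore the V-D junction, which varies independently.
5. Count each clonotype once per donor to cancel expansion, then divide each residue's count by all matches.
6. **Use the most frequent residue even if binding drops**, because a permissive IgG passes weak trimers.
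7. Recount without each donor to check stability, and flag sparse or close results.

Improved human priming remains unproven, so verify hits against diverse natural junctions.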